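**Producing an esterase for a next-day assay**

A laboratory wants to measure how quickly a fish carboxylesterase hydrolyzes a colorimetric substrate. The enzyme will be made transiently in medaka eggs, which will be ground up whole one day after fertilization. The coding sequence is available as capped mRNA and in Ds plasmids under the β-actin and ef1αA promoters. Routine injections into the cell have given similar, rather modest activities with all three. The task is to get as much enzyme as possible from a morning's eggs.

Use the ef1αA plasmid and inject it into the yolk. Expect roughly 3.5 times the activity per unit of total protein that cytoplasmic injection provides.

Medaka are customarily injected in the cytoplasm because little material crosses from yolk to embryo. A whole-egg lysate, however, also collects protein made outside the embryo. Promoter and site must be chosen as a pair: the three constructs perform about equally in the cytoplasm, but only ef1αA gains substantially in yolk. Strong expression in the yolk syncytial layer is a possible, unproven explanation.

1. Prepare 10 ng/µL ef1αA Ds plasmid with 100 ng/µL Ac transposase mRNA. Doubling the plasmid kills more eggs without raising expression. If the esterase tolerates it, use a luciferase-EGFP fusion for tracking.
2. Collect about a quarter more eggs than usual, since roughly seven in ten survive instead of eight in ten. The gain per injected egg is still about threefold.
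3. Seat one-cell eggs in wells in any orientation, and deliver 2–4 nL inside the yolk.
4. Incubate at 28°C and harvest at one day, before activity declines. With the fusion, nearly all survivors should fluoresce, mainly in the yolk.
5. Homogenize the positive eggs with their yolk, starting at 40 eggs per 50 µL of buffer.
6. Clear the lysate and assay the supernatant beside an uninjected control, which reveals the eggs' own esterase activity.

The evidence for this ranking is limited to one reporter in one strain. Confirm it by trying your constructs at both sites and comparing lysate activity, since the proportion of fluorescent eggs conceals differences in yield. If eggs are scarce, compare activity per positive egg × survival fraction × positive fraction. Keep the Ac mRNA, because the effect of leaving it out is unknown. Cytoplasmic injection remains correct for germline work and expression in embryonic tissues.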